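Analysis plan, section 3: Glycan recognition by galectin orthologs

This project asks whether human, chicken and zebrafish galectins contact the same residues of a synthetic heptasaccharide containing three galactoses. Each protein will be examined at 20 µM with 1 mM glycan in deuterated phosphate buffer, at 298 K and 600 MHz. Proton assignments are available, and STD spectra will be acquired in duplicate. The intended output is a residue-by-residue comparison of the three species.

Conventionally, each proton's (I_off − I_on)/I_off is scaled to the strongest response, and low values are read as little contact. This fails when binding-site protons are exchange-broadened until no STD can be seen, as can happen at our 50-fold excess. A shared epitope could then look like a species difference.

Before any integration, each ortholog's unfiltered off-resonance spectrum will therefore be compared with a matched glycan-only spectrum. Width and height will be logged for all assigned protons, and those broad in the reference will be classed as undetermined.

Orthologs causing no marked selective broadening will receive percentage maps and enter the numerical comparison.

Any ortholog causing severe selective broadening will be described only qualitatively. Its broadened protons will count as probable contacts with unmeasurable STD, displayed alongside the surviving protons with clear STD. If these lie on different galactoses, both will be considered likely participants, possibly in alternative registers. "No contact detected" will require sharp lines and absent STD.

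Because line shapes alone do not prove exchange, affected samples will be remeasured with a competitor to test for narrowing.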